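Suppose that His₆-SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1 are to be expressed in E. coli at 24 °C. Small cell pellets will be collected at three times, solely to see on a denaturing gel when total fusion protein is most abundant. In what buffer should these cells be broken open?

Choosing a lysis buffer by habit can be risky, because a recipe that serves most proteins may leave a particular one insoluble. These two are examples. For unknown reasons they aggregate at neutral pH and higher salt, and sodium inhibits them, so assembly work uses lysis at pH 9.5 and assays in glycine-KOH at pH 10.

That problem arises when the protein must stay dissolved in its folded, active state. These samples are wanted only for a denaturing gel of total protein. Hot SDS unfolds and dissolves soluble and aggregated molecules alike, and no activity will be measured.

Use ordinary Laemmli sample buffer, with Tris at pH 6.8, 2% SDS and a reducing agent. Resuspend the pellets directly in it, heat at 95 °C for five minutes, and load equal amounts of cells.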